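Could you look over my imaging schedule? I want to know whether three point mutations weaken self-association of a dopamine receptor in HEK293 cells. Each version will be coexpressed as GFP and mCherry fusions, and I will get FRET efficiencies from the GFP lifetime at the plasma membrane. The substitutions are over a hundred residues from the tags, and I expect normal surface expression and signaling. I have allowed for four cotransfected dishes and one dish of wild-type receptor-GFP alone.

Add three dishes, so that each mutant GFP fusion is also imaged without mCherry. A mutant construct can have a different lifetime from wild type with no acceptor present, possibly through the substitution itself. This can happen with a site far along the chain from the tag, in a receptor that traffics and signals normally, and the difference can rival your whole FRET signal. Your wild-type dish would then understate FRET for a mutant with a longer baseline and overstate it for one with a shorter baseline.

In every session, image each GFP construct with and without its mCherry partner. Measure about ten donor-only cells per construct, keeping to the plasma membrane and to the same settings. Using amplitude-weighted lifetimes, calculate E = 1 − τDA/τD, where τDA comes from the cotransfected dish and τD from that same GFP construct alone. Compare these efficiencies, since raw lifetimes mix transfer with baseline differences.

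Sharing a reference becomes reasonable only once the baselines agree to well within the change you hope to detect. For this run, book time for eight dishes.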